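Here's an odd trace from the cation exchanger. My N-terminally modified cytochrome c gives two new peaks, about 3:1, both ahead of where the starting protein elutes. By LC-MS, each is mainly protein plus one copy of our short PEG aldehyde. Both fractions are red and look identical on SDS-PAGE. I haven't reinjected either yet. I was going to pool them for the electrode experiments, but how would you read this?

I'd keep them separate for now. My best bet is that you have one PEG at different sites, but check the heme oxidation state first because that takes minutes.

1. Positional isomers would have the same mass but different surface charge, plausibly with one N-terminal and one on lysine, though peak size won't tell you which. This is especially likely with reductive amination, where pH 5 to 6, less aldehyde and a shorter reaction improve selectivity. Even pyridinecarboxaldehydes can form persistent adducts away from both the N-terminus and lysine, though how often is unclear. A mass 18 Da above the expected dehydrated product is a clue. Check your protein's source, too. Native horse and bovine cytochrome c are N-terminally acetylated, so both products would be on side chains, probably lysines, and you'd need recombinant protein with a free terminus.

2. One conjugate could be present in both ferrous and ferric forms. They differ by one charge, separate on cation exchange and both look red. The reduced form usually elutes first and has sharp bands at 520 and 550 nm, while the oxidized form has a broad band near 530 nm.

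3. They could be diastereomers if your aldehyde cyclizes onto the N-terminus, as pyridinecarboxaldehyde reagents do. These would probably behave alike on an electrode.

Take both spectra, then reinject each fraction after desalting, with and without a small excess of ferricyanide. If oxidation brings them to the same position, oxidize and pool them, removing the ferricyanide and ferrocyanide thoroughly because both are electroactive. If each oxidized fraction regenerates both peaks, the forms interconvert and separating them gains you nothing.

If they remain distinct, locate the PEG in both by digestion and LC-MS/MS, without restricting the search to amines. Different sites confirm positional isomers. The same site suggests diastereomers or deamidation, whose 1 Da shift is easily missed in the intact mass. If a free N-terminus carries little of the PEG, screen a few other reagents on small aliquots, since selectivity depends on the pairing of protein and reagent.

Should mapping be impractical, use the major peak alone, report its site as unassigned and compare the minor one by voltammetry. Lysines around the heme edge govern docking on many electrode surfaces, so pooling positional isomers could give you mixed electron transfer rates.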